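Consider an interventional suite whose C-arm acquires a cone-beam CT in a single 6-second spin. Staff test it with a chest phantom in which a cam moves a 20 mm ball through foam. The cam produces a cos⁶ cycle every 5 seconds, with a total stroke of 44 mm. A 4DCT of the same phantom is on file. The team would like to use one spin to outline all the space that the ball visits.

The stroke is more than twice the ball's diameter, and the cam lingers at exhale. Inhale positions consequently enter too few projection angles to form a solid image, even though the spin covers a whole cycle.

For this target size and waveform, expect a complete outline up to 10 mm amplitude (half the stroke), followed by a sudden collapse. From 15 mm, the outline stays near 1.2 times the static volume.

Calculate both possibilities. The static volume is V = πd³/6 = 4.2 cc. At amplitude A = 2.2 cm, the swept volume is V + πd²A/2 = 18 cc. The spin will probably yield only about 5 cc, which must not be taken as the space visited.

Segment at −600 HU, clear artifacts in a fixed lung window, align on the stationary chest, and compare with the 4DCT maximum intensity projection. Add a 60-second acquisition if available. Because the amplitude limits come from one scanner model, verify the C-arm's HU values and try several strokes to find its transition.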